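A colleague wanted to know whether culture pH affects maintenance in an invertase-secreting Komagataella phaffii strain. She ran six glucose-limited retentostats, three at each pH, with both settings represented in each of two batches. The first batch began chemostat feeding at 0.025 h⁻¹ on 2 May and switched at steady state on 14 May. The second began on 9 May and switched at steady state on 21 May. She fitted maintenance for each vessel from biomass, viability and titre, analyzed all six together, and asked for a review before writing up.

Her combined analysis is appropriate. Combining runs becomes misleading when some have spent longer in the slow chemostat, since extra days there can raise maintenance and reduce viability after the switch, even when all cultures looked steady. Her second batch switched a week later, but it also started a week later. Both had 12 days, or about seven volume changes. There is no difference in duration to account for, and the review can follow the normal course.

First, confirm the inputs. Feed glucose and flow should be measured values, and the filtrate should be free of cells, because a weak feed or a leak would inflate apparent maintenance.

Second, check the treatment of dead cells. Viable biomass is dry weight multiplied by the viable fraction. Since the filter retains everything, growth rate μ is the rate of increase in total biomass divided by viable biomass, provided lysis is negligible.

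Third, reproduce each fit with qS = μ/YXS + mS + qP/YPS. Glucose uptake qS and production qP are expressed per viable biomass, YXS and YPS are the maximum biomass and product yields, and mS is maintenance. Look for systematic departures from the fitted curve.

Fourth, compare the curves with a prediction from slow chemostats of this strain, at the corresponding pH where data exist. Regress qS − qP/YPS against μ over successive sets of three dilution rates, and use the parameters where they settle. As a rough check when death and production are small, viable biomass should head toward perfusion rate times feed glucose divided by mS.

Finally, report the difference in maintenance between pH settings with a confidence interval, counting each vessel once and treating batch as an ordinary block. If these routine checks pass, she can interpret a clear difference as an effect of pH and write up all six runs together as planned.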